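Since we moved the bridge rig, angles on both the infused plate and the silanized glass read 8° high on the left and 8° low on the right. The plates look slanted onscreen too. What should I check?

Check camera roll first. A camera rotated about its viewing axis makes the plates look slanted, and if the software still assumes a horizontal baseline, it adds that angle on one side and subtracts it on the other. The same 8° on two such different surfaces fits that well.

Hang a weighted thread in the field of view. If it also leans by about 8° onscreen, rotate the camera until it is vertical and lock the mount. If the thread looks vertical but the plates slope, the rig itself is tilted, so level it with a spirit level in both directions. Check that the plates are parallel too, since a wedge makes the bridge really asymmetric.

Then reset each baseline through its two contact points, recheck the pixel scale, and image a resting drop on the silanized glass. Left and right should agree within a degree or two. If they don't, check that the backlight is centred and even.

If it was only camera roll, you can recover the existing data by rotating the images or refitting with the correct baselines. Averaging left and right also cancels the offset for symmetric, stationary bridges. If the rig was really tilted, repeat any runs where sliding or hysteresis matters.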